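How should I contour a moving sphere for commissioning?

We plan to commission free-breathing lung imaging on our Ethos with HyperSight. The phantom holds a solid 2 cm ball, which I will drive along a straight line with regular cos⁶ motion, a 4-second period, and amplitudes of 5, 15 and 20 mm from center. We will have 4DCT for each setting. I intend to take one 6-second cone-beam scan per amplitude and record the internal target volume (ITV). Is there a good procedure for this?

Use a scan of about 60 seconds at 15 and 20 mm, and check every fast contour against the 4DCT maximum intensity projection (MIP).

Your 5 mm setting is fine on the fast scan. Between 10 and 15 mm, though, the envelope abruptly collapses to little more than the ball, and you can lose about two-thirds of the ITV. With metal artifact reduction, this can happen by 10 mm. Switching reconstruction algorithms does not prevent it, nor does lengthening the period to 8 seconds.

The brief inhale positions probably appear in too few projections to reconstruct clearly. The suddenness may come from contouring, with a fading tail slipping under the threshold all at once.

Here is the procedure.

1. Contour the MIP at each amplitude as your reference.
2. Acquire the 60-second scans. On your setup, they closely recover the MIP volume for regular motion up to 20 mm, at the cost of about a minute each and some imaging dose.
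3. Register each scan to the MIP on the phantom body.
4. Threshold at −600 HU, then edit by hand at level −375 HU and width 625 HU.
5. Compare the volumes and both ends of the envelope. The full length should be near the diameter plus twice the amplitude, or 50 mm at your 15 mm setting.
6. To establish your fast-scan limit, take three fast scans and one slow scan with your smallest target and largest exhale-weighted motion. Contour them blind at your usual threshold and a lower one, and compare with the programmed path.
7. If only the lower threshold recovers the path, revise and validate your contouring. If only the slow scan does, repeat at smaller amplitudes.

Smaller or fainter targets might fail sooner, so do not carry a 10 mm limit over to patients. Commission the slow scan for large, irregular or unknown motion, and never allow a fast scan alone to shrink an ITV.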